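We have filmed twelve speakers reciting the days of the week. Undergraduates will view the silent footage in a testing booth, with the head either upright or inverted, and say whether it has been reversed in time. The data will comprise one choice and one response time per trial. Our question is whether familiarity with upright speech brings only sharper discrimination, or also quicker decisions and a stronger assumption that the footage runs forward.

Response bias and speed depend on the surrounding trials as well as on the current face. When orientation varies unpredictably, uprightness appears to spill into the "forward" answer, and inverted responses can lag by several percent. A fully randomized session could therefore mimic the familiarity effects we are testing.

We will accordingly run one block per orientation, separated by a pause, with starting orientation counterbalanced. Both blocks will use the same footage, coded for blinks, with directions equally frequent and shuffled. Answers will follow the final frame.

Each participant's outcomes per orientation will be mean log response time, d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. Here z gives normal quantiles, and H and F are the shares of forward and reversed clips judged forward. Models will include orientation, order and their interaction, and each criterion will also be compared with zero.

We predict higher upright d′, with little or no difference in criterion or speed. Because the case for blocking rests on sparse evidence, we will report confidence intervals to show what small differences remain possible.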